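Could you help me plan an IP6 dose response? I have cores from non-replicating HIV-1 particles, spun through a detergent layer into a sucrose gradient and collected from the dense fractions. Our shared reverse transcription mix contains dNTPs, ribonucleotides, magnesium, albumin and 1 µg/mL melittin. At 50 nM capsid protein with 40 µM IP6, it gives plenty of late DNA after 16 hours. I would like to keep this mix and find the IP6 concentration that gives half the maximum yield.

You can keep your mix. Its melittin dose would matter if you were starting with enveloped particles. At your input, less than roughly 2.5 µg/mL can admit nucleotides yet allow late DNA to form without added IP6. The evidence is thin, and protection by remaining membrane is only a proposed explanation. With such particles, you would check by testing doses around 10 µg/mL with and without IP6. Your cores lost their envelopes in the detergent layer, so an ordinary dose response will do.

1. Pool the core fractions, keep them cold and dispense equal amounts promptly, since isolated cores decay with handling.
2. Prepare a twofold IP6 series spanning about 1 to 160 µM, plus a tube with none added. Account for any IP6 carried over from the gradient.
3. Include reactions lacking dNTPs to measure background DNA.
4. Incubate for 16 hours at 37°C, then quantify late products.
5. Subtract background, fit the rise to its plateau and read off the concentration giving half the maximum. Repeat with independent core preparations to estimate the uncertainty.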